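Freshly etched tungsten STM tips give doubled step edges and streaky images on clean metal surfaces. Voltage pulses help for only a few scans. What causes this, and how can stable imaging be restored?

Doubled steps mean that two or more apexes are tunnelling, while streaks usually mean that something on the tip is moving. On freshly etched tungsten, the likeliest underlying problem is oxide and etch residue. Pulses rearrange that layer without removing it, so lasting improvement usually requires cleaning in vacuum.

First rotate the scan and move to another area. A double tip repeats every feature with the same offset relative to the sample. Then, assuming you work in UHV, proceed as follows:

1. Start with a sound tip. Etch in fresh 2 M NaOH with a fast automatic cutoff, rinse in hot deionized water and then ethanol, and reject bent or split tips under a microscope. Load it promptly.

2. Degas the tip and holder, then heat the apex to roughly 1100 to 1300 K for 10 to 60 seconds by electron bombardment to drive off oxide. Increase the power gradually, since overheating blunts it.

3. If heating is unavailable or insufficient, sputter along the tip axis with 0.5 to 1 keV argon for about ten minutes, annealing afterwards if possible. Field emission at around 1 µA for several minutes is another option, with the preamplifier protected.

4. Condition on clean Au, Ag or Cu. Use a few 3 to 10 V pulses, then indent by 1 to 2 nm, finishing with dips of a few tenths of a nanometre. Move well away from the debris before imaging.

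5. Look for single, sharp steps, matching forward and backward scans, and reproducible current-distance curves giving an apparent barrier of about 4 to 5 eV.

If the doubling disappears but streaks remain, suspect mobile adsorbates or feedback ringing. Reduce the current to 50 to 100 pA, lower the gain and reclean the sample if necessary. Replace any tip that fails two or three treatments. In air, tungsten reoxidizes quickly, so use PtIr instead.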